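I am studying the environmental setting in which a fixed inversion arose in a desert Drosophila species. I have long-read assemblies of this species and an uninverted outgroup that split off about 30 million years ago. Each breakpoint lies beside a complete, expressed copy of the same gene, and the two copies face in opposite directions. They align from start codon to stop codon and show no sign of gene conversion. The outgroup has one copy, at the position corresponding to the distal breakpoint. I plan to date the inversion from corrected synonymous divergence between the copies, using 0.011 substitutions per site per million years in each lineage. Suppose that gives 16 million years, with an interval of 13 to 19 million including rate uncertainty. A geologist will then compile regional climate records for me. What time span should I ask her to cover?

At 0.011 substitutions per site per million years in each copy, 16 million years corresponds to a synonymous divergence of about 0.35, which is comfortably short of saturation. Both copies are complete and expressed, so the alignment should be reliable, and your interval already allows for rate uncertainty. Gene conversion would make the copies look too young, but you see no sign of it. I would accept 13 to 19 million years as the time when they began to diverge.

Was that also when the segment inverted? It would be if staggered breaks duplicated the gene as the inversion was repaired. That is a recognized mechanism in Drosophila, and it leaves oppositely oriented copies at the two ends, just as you see. But the gene could also have been copied to the proximal site first, in reverse orientation, and stayed there on an uninverted chromosome. Later recombination between the copies, or breakage beside them, could then have flipped the intervening segment and left much the same arrangement. Increasing divergence makes homologous exchange harder, which favours a short delay for that route, but it does not fix the delay.

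The single copy in the outgroup cannot choose between these histories, because both the duplication and the inversion could fall anywhere after the split in that order. Nor would a later inversion reset your clock, since the differences already accumulated between the copies would remain. A duplication 16 million years ago followed by an inversion 6 million years ago could give your exact estimate. If the geologist covered only 13 to 19 million years, you would then be explaining the inversion with a climate that preceded it by ten million years.

A simultaneous origin is quite plausible, but your present evidence securely gives only an approximate maximum age. I would ask her to cover 19 million years ago to the present, and hold off linking the inversion to any particular climatic episode until the breakpoint sequences or related species narrow its date.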